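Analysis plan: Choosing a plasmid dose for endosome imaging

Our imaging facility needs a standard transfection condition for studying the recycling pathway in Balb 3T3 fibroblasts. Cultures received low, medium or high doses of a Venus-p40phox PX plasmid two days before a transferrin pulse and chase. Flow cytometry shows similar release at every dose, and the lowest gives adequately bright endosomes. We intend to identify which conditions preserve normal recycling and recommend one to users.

Approve a dose only if imaging shows that its cells retain a pericentriolar Rab11a compartment that receives transferrin. Expressed PX sequesters the PI3P needed to supply that compartment, with effects resembling Vps34 inhibition. Cytometry misses this because transferrin still escapes at its usual speed, apparently from early endosomes. Even the lowest dose may be disruptive.

Prepare Venus-only and PX(R57Q) controls, and include untransfected neighbours at each dose. All should show the cluster. Load labelled transferrin for 45 minutes, chase one set to measure release, and fix the others for Rab11a, Rab5 and γ-tubulin staining. Image the entire cell depth by confocal microscopy, since about one normal cell in five has its cluster below the nucleus.

Partition each cell into three regions. The juxtanuclear region is a 90-degree sector directed at the centrosome and reaching half a nuclear diameter. The subnuclear region lies beneath the nucleus, and everything else is peripheral. After subtracting background, calculate regional fraction = regional Rab11a signal / whole-cell Rab11a signal. Expect a juxtanuclear value near one half in unaffected cells.

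Next, compute three-dimensional Manders overlap of transferrin with Rab11a and with Rab5. Normal overlap with Rab11a is roughly 40%, whereas affected cells hold transferrin mainly in enlarged Rab5 endosomes. Graph every measure against each cell's Venus intensity, and look for a range that agrees with the controls.

Verify dependence on PI3P by giving untransfected cultures 3 µM VPS34-IN1 for an hour. EEA1 should leave endosomes, and the cluster should scatter and then reassemble within about 30 minutes of washout. SAR405 is an alternative, but wortmannin and LY294002 are unreliable for this purpose.

If no dose passes, recommend probe-free cells with EEA1 immunostaining, which should also supply the reference images. Dispersal by probes is known mostly qualitatively, and very weak or brief expression remains untested, so any gentler protocol must pass these same checks.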